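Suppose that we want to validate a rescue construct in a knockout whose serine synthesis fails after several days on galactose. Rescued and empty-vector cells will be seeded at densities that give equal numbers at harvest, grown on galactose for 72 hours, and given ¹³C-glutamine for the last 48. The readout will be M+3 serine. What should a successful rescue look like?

Unequal growth is the obvious worry, but the adjusted seeding ensures matched cell numbers. The less obvious matter is the route from tracer to product. Repairing a step can raise product labeling only as far as the label in its substrate allows, so a poorly labeled substrate squeezes success and failure together.

Little glutamine carbon reaches 3-phosphoglycerate, the substrate here. Expect faint serine labeling in both lines, with a difference small enough that a working construct might be discarded.

A clearer test borrows glucose for a few minutes, which is short enough for the galactose-induced block to remain visible. Keep the 72 hours of growth unlabeled, then spike [U-¹³C₆]glucose into the existing medium at the lowest dose that labels 3-phosphoglycerate well. Extract at least three wells per line at 10 minutes, and three more at 30. Successful rescue should give similar 3-phosphoglycerate labeling in both lines, with more M+3 phosphoserine and serine in the rescued cells.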